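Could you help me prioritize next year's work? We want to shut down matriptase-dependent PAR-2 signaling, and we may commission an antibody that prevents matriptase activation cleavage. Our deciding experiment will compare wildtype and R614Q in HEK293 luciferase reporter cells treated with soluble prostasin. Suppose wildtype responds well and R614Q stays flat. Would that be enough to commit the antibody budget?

A flat reporter trace can come from an inactive enzyme or from a stimulus that does not suit it. For R614Q in HEK293 cells, soluble prostasin produces the second kind. The same uncleavable mutant signals when the cells also express active, membrane-anchored prostasin and HAI-1. Your proposed result therefore cannot show that preventing cleavage will stop signaling.

Make the deciding experiment a cotransfection. Per well of a 24-well plate, use 50 ng of serum response element firefly plasmid, 20 ng of Renilla plasmid and 100 ng each of PAR-2, HAI-1, matriptase and full-length active prostasin. With HAI-1 fixed, compare R614Q and wildtype against dead S805A matriptase, inactive S238A prostasin and the single proteases.

Expect a modest rise of roughly the same size for R614Q and wildtype, with the controls near background. That does not prove equal function, because weak induction and HAI-1, which inhibits cleaved matriptase but seems to spare the zymogen, could conceal a gap. It does show signaling without activation cleavage. Hold the budget, and plan a blocking strategy that accounts for the zymogen.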